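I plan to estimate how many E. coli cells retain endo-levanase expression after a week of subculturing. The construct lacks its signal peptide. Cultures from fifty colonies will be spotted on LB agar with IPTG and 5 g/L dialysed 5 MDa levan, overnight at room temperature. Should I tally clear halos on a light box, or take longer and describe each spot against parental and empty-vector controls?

The quick tally makes one kind of display stand for the activity itself. Anything that has the activity but cannot manage the display drops out of the count. Neuroanatomists can lose a whole olfactory pathway this way, because one fluorescent reporter barely shows certain neurons even though they have been genetically tagged.

Your cells could likewise be cutting levan without making it transparent. You would underestimate retention and might abandon a stable construct.

Take the slower route. Under these conditions, expressing E. coli surrounds itself with a wide zone of cloudier agar. Concentrated purified enzyme, about 20 µg per spot, gives a clear centre, with turbidity outside it. Count both turbid and clear zones as candidates. Before calculating the fraction, cut plugs from each kind of spot, melt them at 100°C and run 0.5 µL by thin-layer chromatography. True positives should contain an oligosaccharide ladder that distant and empty-vector plugs lack.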